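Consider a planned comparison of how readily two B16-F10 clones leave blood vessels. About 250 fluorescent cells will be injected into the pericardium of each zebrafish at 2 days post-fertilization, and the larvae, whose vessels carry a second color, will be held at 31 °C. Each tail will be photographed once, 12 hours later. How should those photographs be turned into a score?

Tumor signal in the tail lies either inside vessels, with area I, or outside, with area E. Delivering more cells scales both, so the fraction E/(E + I) cancels that factor.

A single photograph misleads when growth and loss both precede it, as in B16 yolk grafts, which rise and then fall after day 3. This assay bypasses the yolk and ends at 12 hours, so one endpoint is appropriate.

Grafts behave differently across labs, so confirm in your photographs that cells reach the tail. Then calculate E/(E + I) per larva and compare the clones.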